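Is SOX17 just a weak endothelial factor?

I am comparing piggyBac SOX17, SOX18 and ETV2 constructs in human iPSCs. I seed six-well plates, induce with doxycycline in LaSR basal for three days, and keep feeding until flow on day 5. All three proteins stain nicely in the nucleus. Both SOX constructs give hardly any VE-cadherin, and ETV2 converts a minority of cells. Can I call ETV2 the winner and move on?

Conversion scores depend heavily on passaging and on the induction base medium, so good expression with few positive cells does not establish that a factor is weak. With the same three-day pulse and no growth factor, sparse replating can raise SOX17 roughly tenfold. ETV2 can go from a minority to nearly complete conversion simply by changing to plain DMEM/F12. Do the following for all three constructs, giving steps 2 and 3 priority.

1. Start doxycycline at about 10% confluence, and include a nearly confluent set, because density preferences vary.

2. Run plain DMEM/F12, mTeSR and LaSR basal side by side, with identical maintenance culture and added growth factors. Insulin in DMEM/F12 hurts ETV2, but your SOX factors may have different preferences.

3. Within each medium, keep some wells intact and passage others with Accutase on day 2. Seed about 18,000 cells/cm² onto laminin-511 fragment in 5 µM Y-27632 plus doxycycline. Bracket that density and carry uninduced controls.

4. In the passaged cells, try inductions of three, four and five days. Titrate doxycycline to 500 ng/mL and beyond.

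5. Now address missing markers. For SOX17, 25 ng/mL FGF2 from day 2 chiefly boosts CD31. More adds nothing, and VEGF and EGF do little for that marker.

6. Compare maintenance in E8 and TeSR, as E8 can improve later conversion.

Report CD31, CD34 and VE-cadherin separately. Also calculate yield per starting cell by multiplying the positive fraction by cells harvested, then dividing by the product of starting cells and the fraction of the day 2 suspension you replated.

Validate hits in a second line, including acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α. The replating benefit is known mainly from one SOX17 line, its mechanism is unsettled, and SOX18 may not share it. If SOX18 remains expressed but ineffective across media, densities and induction lengths, you can reasonably drop it.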